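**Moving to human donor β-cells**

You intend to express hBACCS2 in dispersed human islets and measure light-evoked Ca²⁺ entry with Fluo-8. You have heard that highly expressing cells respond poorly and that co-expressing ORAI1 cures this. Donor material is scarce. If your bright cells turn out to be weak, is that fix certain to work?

No, it is untested in primary β-cells. In transiently transfected HIT-T15 cells, responses shrink as hBACCS2 expression rises, usable Orai is limiting, and adding ORAI1 lets many cells respond across expression levels. For donor cells, treat the trend as open. Record with the actuator alone and plot each cell's ΔF/F against reporter intensity, including nonresponders. The same problem would show as a falling plot. In that case, try hBACCS2-IRES-ORAI1-IRES-mCherry alongside it, and commit your remaining islets to the construct and expression range with the better measured response.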